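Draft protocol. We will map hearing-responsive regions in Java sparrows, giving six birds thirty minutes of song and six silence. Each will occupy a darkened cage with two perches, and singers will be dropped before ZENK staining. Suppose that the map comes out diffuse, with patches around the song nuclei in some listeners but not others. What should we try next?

Comments. The treatment could change what the subjects do as well as what they sense. When a measure responds to both, individuals can stand out for the wrong reason. Protein family trees offer a loose parallel: slowly changing sequences can look like close relatives, probably just because they all retain ancestral features.

Here the patchy birds may have restlessness in common. Movement induces ZENK around the song nuclei, so pooling more listeners could simply make movement areas look convincingly auditory.

Playback can set half or more of zebra finches hopping even in darkness. For Java sparrows this is only a suspicion, so measure it, and let stillness determine inclusion and numbers.

1. Pilot under infrared video to find the fraction p that stay awake, silent and still. Test about 6/p birds to retain six.
2. Count hops, steps and wing movements, blind to treatment, during the session and the preceding hour.
3. Derive a cutoff from resting controls before viewing sections, and apply it to both groups.
4. Process movers separately, and call a region hearing-responsive when still listeners exceed still controls.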